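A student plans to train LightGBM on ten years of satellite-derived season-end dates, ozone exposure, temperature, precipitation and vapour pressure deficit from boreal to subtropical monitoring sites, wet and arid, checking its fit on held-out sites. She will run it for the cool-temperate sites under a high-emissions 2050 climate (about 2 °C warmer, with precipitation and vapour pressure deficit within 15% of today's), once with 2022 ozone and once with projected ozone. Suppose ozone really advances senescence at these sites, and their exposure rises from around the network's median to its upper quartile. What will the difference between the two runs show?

The projected-ozone run should give earlier season-end dates, and the difference will approximate the advance caused by the extra ozone under the 2050 climate.

Tree-based models such as LightGBM cannot extend a trend beyond their training data, so a future scenario could flatten the predicted response. Here, however, the inputs should remain in familiar territory. Cool-temperate sites warmed by 2 °C will resemble milder sites already in the network, the moisture changes are small beside its wet-to-arid range, and upper-quartile ozone is well represented. The model is therefore interpolating. Because both runs use the same climate, the shift due to warming largely cancels, leaving the ozone-related advance.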